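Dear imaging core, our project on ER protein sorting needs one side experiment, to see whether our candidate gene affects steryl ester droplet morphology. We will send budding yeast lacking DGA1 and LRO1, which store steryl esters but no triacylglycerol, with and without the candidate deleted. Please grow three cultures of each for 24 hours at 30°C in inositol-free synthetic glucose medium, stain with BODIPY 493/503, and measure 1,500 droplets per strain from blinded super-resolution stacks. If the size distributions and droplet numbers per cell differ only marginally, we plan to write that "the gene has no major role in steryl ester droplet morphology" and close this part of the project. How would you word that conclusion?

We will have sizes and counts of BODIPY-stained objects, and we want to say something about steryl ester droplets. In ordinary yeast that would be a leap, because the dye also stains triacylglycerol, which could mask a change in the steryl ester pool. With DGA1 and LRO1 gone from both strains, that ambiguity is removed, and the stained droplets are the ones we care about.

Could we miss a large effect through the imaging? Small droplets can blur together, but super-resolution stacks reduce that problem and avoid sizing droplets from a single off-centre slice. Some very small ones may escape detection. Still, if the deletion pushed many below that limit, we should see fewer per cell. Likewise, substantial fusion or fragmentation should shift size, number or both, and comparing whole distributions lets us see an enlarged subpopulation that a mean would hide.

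A droplet grows as neutral lipid collects in the ER membrane and feeds into it. By removing triacylglycerol synthesis, we have taken away much of that supply. Would there be enough left for faulty assembly to produce visibly abnormal droplets? A cell with little lipid has little with which to build a giant droplet or many tiny ones, so the two strains might look alike however well we image them.

That gives us a reason for doubt, but its severity and remedy are experimental findings, resting on little evidence so far, and could not be reasoned out. At 30°C they tend to have few, small droplets, and even losing seipin, a central assembly factor, looks mild. Growth at 37°C raises steryl ester content and makes that defect pronounced. Our candidate need not behave the same way.

We should write, "Little difference was seen at 30°C, where sparse droplets may mask a defect," and keep the question open. We would repeat the comparison after 24 hours at 37°C, including a seipin deletion in the same background, which must look clearly abnormal before we trust a negative.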